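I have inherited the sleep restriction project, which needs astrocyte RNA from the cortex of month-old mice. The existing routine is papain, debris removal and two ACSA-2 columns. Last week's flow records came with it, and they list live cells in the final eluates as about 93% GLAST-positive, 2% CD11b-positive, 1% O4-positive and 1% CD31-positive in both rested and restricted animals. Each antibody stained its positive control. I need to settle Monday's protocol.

At this age I would worry about oligodendroglia binding the ACSA-2 beads. They can account for roughly a third of the recovered cells, in which case I would remove them with anti-O4 beads before labelling astrocytes. But these eluates are only 1% O4-positive in both groups, and the stain works. Another separation would lose cells for almost no gain. On Monday I will block Fc receptors, label with ACSA-2 beads for 15 minutes in the cold, run both columns, save the usual flow aliquot and lyse the rest.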